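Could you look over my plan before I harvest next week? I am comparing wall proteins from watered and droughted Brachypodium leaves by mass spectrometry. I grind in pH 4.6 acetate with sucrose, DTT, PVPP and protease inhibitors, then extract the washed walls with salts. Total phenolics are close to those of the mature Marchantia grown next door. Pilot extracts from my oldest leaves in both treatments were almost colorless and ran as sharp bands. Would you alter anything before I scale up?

Keep your present grinding buffer and use it for both treatments. Extra protection is needed when tissue darkens in acid despite DTT, as mature Marchantia does. In that case, 10 mM TCEP joins 20 mM DTT and PVPP before grinding, because gel filtration cannot clear the oxidized phenolics later. Your oldest leaves give nearly colorless extracts even after drought, so that problem is absent, and the similar phenolic total does not predict it. Calculate the harvest from your pilot yield, process the replicates identically, and desalt and submit them as planned.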